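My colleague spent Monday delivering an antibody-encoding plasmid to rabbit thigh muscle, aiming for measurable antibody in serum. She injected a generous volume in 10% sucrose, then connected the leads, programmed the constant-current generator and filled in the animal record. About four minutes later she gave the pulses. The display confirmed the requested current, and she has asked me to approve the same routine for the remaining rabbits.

The setup needs to come before the injection. Correct current does not establish a stronger field: sucrose provides that only until tissue conductance rebounds, and four minutes probably used up most of the benefit despite the generous volume.

She should read baseline I/V, ready the generator with double the baseline voltage available, then inject and pulse straight away. If I/V has not fallen, she should assume no gain. The expected timing comes from limited mouse work, so she should check conductance and expression in separate rabbit muscles at zero, one and five minutes.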